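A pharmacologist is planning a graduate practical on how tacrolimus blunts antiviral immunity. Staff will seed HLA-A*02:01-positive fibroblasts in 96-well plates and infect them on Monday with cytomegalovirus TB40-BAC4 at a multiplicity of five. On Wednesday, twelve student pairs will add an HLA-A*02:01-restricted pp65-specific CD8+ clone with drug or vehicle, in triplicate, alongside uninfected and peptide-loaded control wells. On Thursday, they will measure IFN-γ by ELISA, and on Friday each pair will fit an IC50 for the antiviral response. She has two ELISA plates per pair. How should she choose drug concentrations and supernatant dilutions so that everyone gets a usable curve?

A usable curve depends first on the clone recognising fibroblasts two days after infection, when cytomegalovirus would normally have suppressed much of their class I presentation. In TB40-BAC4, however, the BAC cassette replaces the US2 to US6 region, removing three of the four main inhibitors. US11 remains, though, and it degrades HLA-A2. What would students fit if the vehicle wells were blank? Thursday's controls would explain the failure too late to rescue it.

The size of this risk cannot be calculated and has emerged only from limited experimental evidence on these strains. Fibroblasts infected with TB40-BAC4 for two days can draw no detectable response from such a clone, even though AD169-infected cells are recognised. This does not hold in every laboratory, so a local trial should decide.

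Well before the course, staff should run the Monday-to-Thursday schedule with both strains beside uninfected and peptide-loaded cells, assaying the TB40-BAC4 supernatants neat and serially diluting the positive controls. She should keep TB40-BAC4 only if its signal stands far enough above background to follow inhibition, and otherwise use AD169, or peptide if both fail. Students can then test eight fourfold tacrolimus steps from 100 nM at constant DMSO, using the dilution that placed the drug-free response high within the standard range.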